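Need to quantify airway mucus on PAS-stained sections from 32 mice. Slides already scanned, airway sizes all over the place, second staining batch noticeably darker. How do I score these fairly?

I'd measure PAS-positive epithelial area per length of basement membrane, blinded, with the mouse as the unit of analysis. That adjusts for airway size, although you still need comparable airways because larger, proximal ones carry more goblet cells.

In QuPath or Fiji, sample about eight to ten intact airways per mouse using a fixed random scheme. Skip branch points and very oblique profiles, such as those over twice as long as they are wide. Outline the epithelium, trace the basement membrane, and group airways by perimeter. Record luminal plugs separately, since lavage and processing can remove them.

For the darker batch, use color deconvolution and set one threshold per batch against comparable mucus-free epithelium, then lock it. Check overlays on several weak and strong slides to make sure basement membrane isn't counted as mucus. If you have spare sections, restaining a few mice from both batches together will test the correction.

Average within each size group for each mouse, and include staining batch in the analysis. Check first that your experimental groups appear in both batches. If batch and treatment coincide, statistics can't separate them, and you should stain fresh sections together.

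If thresholds remain unreliable, have two blinded readers grade each airway from 0 to 4 by the proportion of PAS-positive epithelial cells, ignoring intensity.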